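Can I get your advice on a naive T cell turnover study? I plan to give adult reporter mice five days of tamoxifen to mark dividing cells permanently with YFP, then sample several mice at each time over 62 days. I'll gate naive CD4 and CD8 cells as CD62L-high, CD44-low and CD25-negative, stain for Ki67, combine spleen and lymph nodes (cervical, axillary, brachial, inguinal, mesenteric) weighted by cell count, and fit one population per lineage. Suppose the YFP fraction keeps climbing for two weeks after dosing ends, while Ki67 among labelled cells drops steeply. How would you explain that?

YFP permanently marks cells that were dividing during tamoxifen exposure, along with their descendants, whereas Ki67 lasts only a few days after division. Thymocyte precursors divide intensely and adult naive T cells rarely do, so most labelling happens in the thymus. Those cells then need roughly one to three weeks to mature and leave.

Pooling spleen and nodes could mislead if each held a separate population with its own division history. However, naive cells recirculate between these organs in roughly a day or less, much faster than the weeks over which your curve changes. They behave as one pool, and weighting by cell count is appropriate.

The continued rise therefore reflects export of thymocytes labelled during dosing. The earliest labelled cells in the periphery have divided recently and still carry Ki67. It falls steeply as they lose that protein and as later emigrants arrive longer after their last division. Your pattern indicates a naive pool replenished mainly by the thymus, with little peripheral proliferation, and YFP should level off and then slowly decline as unlabelled emigrants take over.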